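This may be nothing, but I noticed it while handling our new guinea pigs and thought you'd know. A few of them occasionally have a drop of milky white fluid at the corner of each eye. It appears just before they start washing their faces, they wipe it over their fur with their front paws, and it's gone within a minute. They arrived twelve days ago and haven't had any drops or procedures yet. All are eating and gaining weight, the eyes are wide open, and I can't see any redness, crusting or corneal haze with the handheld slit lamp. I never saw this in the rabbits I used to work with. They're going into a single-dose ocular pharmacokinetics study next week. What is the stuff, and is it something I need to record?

That is normal guinea pig grooming fluid. It is a milky, lipid-rich secretion, generally attributed to the Harderian gland behind the eye, which they release as they start washing and spread over the face with their paws. Rabbits have the gland too, but don't usually show this behavior. The timing, quick disappearance and clear, comfortable eyes all fit, so there is nothing to treat and no reason to delay the study.

It isn't an adverse finding, but I'd put one line in the baseline eye examination, such as "Transient bilateral milky secretion with grooming, eyes normal on slit lamp." Tell whoever does the post-dose observations as well, so it doesn't get scored as drug-related discharge.

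On dosing day, if an animal has just produced some, let it finish washing before you give the drop. Hold it gently for about a minute afterward so it can't wipe the dose away, and note any immediate grooming. If you are collecting tears, avoid sampling while the fluid is visible and flag any milky samples, since it could alter the measured concentration.

You would only need the vet if discharge lingered between grooming bouts, turned thick or yellow, or came with redness, crusting or squinting.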